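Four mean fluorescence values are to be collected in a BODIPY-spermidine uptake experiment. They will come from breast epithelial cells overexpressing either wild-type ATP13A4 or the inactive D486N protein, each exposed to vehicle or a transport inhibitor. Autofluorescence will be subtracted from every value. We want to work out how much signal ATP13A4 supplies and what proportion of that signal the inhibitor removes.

Let B represent basal uptake and T the uptake added by active ATP13A4. With vehicle, the mutant reads M = B and the wild type reads W = B + T.

Suppose a drug removes a fraction f of T and changes basal uptake to B′ in both lines. The treated readings are M′ = B′ and W′ = B′ + (1 − f)T. Subtraction gives T = W − M, and therefore f = 1 − (W′ − M′)/(W − M).

The tempting estimate of transport, W − W′, equals fT when basal uptake is unchanged. It thus depends as much on the drug as on the transporter. Benzyl viologen can inhibit native uptake in another cell line and nevertheless have f near zero in these overexpressers. The estimate then vanishes, even though W may be about 25 times basal uptake.

To obtain a useful f, choose a substrate that competes for uptake. Preincubate for 30 minutes with 10 µM methylglyoxal bis(guanylhydrazone), or MGBG, then label with 1 µM probe for two hours, wash and measure viable cells. Do not set f to one. With overexpression evidence from only one background, measure it for both drugs in your own cells.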